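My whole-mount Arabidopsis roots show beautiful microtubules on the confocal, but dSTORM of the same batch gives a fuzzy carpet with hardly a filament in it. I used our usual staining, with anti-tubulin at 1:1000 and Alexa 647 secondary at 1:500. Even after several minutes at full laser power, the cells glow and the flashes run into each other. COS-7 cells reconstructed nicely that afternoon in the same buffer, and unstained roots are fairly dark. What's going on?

Most likely, too much secondary. Roots need deeper illumination than COS-7 cells, so out-of-focus Alexa 647 swamps the blinks, and crowded dyes overlap. The confocal pinhole rejects that haze, while your controls largely clear the buffer, microscope and autofluorescence.

- Restain with primary near 1 µg/mL and secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, and wash longer. From a 2 mg/mL stock, 0.04 is 1:50,000, against your current 4 µg/mL. Such dilution doesn't work in every lab, so check for separate blinks and stop before filaments break up.
- Image the outer epidermal face of a root held against the coverslip, using HILO and a smaller field stop. Keep the 405 nm laser off.
- Buffer may penetrate poorly, so soak roots for 15 minutes and mount in fresh buffer.

To distinguish these, image an isolated cell shed by gently squashing a root. Clean blinking there implicates out-of-focus dye or buffer access, while continued overlap suggests density. Multi-emitter fitting helps with modest overlap, but if the glow persists, use squashes or cryosections.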